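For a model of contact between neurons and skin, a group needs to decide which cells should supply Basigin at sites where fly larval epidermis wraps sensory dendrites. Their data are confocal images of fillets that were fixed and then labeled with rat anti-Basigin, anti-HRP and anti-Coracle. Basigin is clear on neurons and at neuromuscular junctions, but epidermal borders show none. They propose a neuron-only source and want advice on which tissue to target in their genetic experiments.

Choosing a tissue requires knowing where the protein is. Roughly, signal equals abundance multiplied by detectability, plus background. A dark epidermis implies low abundance only if detectability there is good. Bright junctions establish detectability at junctions alone, and for this antibody, fixing first can abolish specific epidermal signal. These images therefore cannot justify a neuron-only model.

Since detection fails when fixation precedes binding, reverse the order. Incubate live fillets in primary for 15 minutes at room temperature, beginning with 1:100 in detergent-free saline. Remove unbound antibody with three 3-minute PBS rinses, then immediately secure what has bound with 4% paraformaldehyde for 18 minutes. Block, counterstain and add secondaries using Tween-20, the reported requirement for this antibody, instead of Triton X-100. Image fixed-first and no-primary controls identically.

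Border labeling, corroborated by GFP traps to guard against antibody-induced clustering, makes the epidermis a candidate source. Labeling along dendrites remains ambiguous because the two membranes lie together, although tagged Basigin expressed only in epidermis also follows dendrites. The group should keep both sources in the model and knock down each separately.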